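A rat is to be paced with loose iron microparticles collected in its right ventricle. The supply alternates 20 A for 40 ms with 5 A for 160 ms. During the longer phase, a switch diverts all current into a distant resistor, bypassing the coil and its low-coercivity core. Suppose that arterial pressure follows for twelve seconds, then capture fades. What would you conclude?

Answer. A current that persists between pulses raises the possibility of unrelieved force, which stops loose bodies from drawing back for another strike. This is probably why a holding current nearly abolishes magnetic pacing. To act that way, however, the current must produce a field at the heart. Here it only warms a resistor, and the core retains negligible magnetism, so the particles are already free for most of every cycle.

The ordinary reading stands. The particles paced the heart for a period within the usual 4–20 seconds, and probably then washed out. Report successful, transient capture, and leave the drive as it is.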